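A yeast geneticist would naturally assume that the two strongest Cas9 guides make the best pair for expanding a gene array by nicking its ends. Yet a strong guide with a moderate partner can add more copies, possibly because breaks arriving together frustrate repair.

Assay developers likewise expect more dye sites to make amplified DNA brighter. Over long rolling circle reactions, sparse sites win, probably in part because neighbouring dyes quench each other. The shared pattern is that the best setting lies well below the intuitive one.

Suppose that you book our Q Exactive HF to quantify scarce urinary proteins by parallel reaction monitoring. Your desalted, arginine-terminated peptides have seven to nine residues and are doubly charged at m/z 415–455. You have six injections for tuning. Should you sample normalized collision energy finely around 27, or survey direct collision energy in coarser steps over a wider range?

A fine search assumes that convention is nearly right. If convention overdrives the process, that search merely finds the least damaging excess. With collision energy in place of guide strength or dye density, you could leave with an apparently optimized method that misses your weakest samples.

On the related Q Exactive Plus, such peptides usually yield most fragment signal at direct energies of 10–12, at or near its minimum and about half the converted default. Additional energy probably destroys fragments. For the HF this remains a suspicion, which the survey can settle.

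Begin at the lowest direct setting allowed, and run five injections 2 units apart, reserving the sixth for normalized energy 27. Compare areas of interference-free fragments. If they are still climbing, book further steps. If they fall throughout, record the maximum as lying at the instrument limit.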